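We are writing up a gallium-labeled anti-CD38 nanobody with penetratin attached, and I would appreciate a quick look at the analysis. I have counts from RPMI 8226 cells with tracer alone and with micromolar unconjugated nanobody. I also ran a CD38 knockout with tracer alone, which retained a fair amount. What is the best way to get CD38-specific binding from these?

Your knockout binds tracer but never received blocker. Unconjugated nanobody may displace some of that binding too, so the decrease on your parental cells could overstate CD38 binding and is no safe minimum. Rerun both lines side by side, each with and without blocker, matching cell numbers and incubation conditions. Calculate (parental total − parental blocked) − (knockout total − knockout blocked), propagating all four errors. Evidence for this correction is thin, but the new wells will show whether you need it. If knockout binding stays level, ordinary subtraction is enough.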